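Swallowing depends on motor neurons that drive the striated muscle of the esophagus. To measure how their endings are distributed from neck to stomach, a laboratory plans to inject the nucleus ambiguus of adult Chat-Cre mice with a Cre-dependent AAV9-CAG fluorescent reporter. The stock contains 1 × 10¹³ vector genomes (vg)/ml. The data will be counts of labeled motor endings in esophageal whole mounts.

The design follows from what must happen before an ending can be counted.

First, reporter must accumulate along a long axon, which takes three to four weeks. Considered alone, this favors plenty of virus.

Second, the mouse must stay well that long. AAV in the ventrolateral medulla has been linked to sudden toxicity after two to three weeks, for unknown reasons. The hazard thus comes after surgical recovery but before tissue collection. It follows that dose should be kept low and visibility gained through staining.

Third, the amount delivered is concentration times volume. Since one nanoliter is 10⁻⁶ ml:

dose (vg) = titer (vg/ml) × volume (nl) × 10⁻⁶.

A regimen reported to avoid the toxicity while labeling cardiac axons uses 150 nl at 1–2 × 10¹² vg/ml, or 1.5–3 × 10⁸ vg per side. The same volume of this stock would deliver 1.5 × 10⁹ vg, five to ten times as much. These facts lead to the following steps.

1. Bring 3 µl of stock to 30 µl with cold sterile PBS, giving 1 × 10¹² vg/ml.
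2. Cover the elongated nucleus on one side with three 50 nl injections about 300 µm apart, including its rostral esophageal portion. Each delivers 5 × 10⁷ vg. Leave the pipette for five minutes each time.
3. Start with pilot animals kept to the final time point. Set humane endpoints, and assess weight, breathing and activity daily, particularly from week two. Lower the dose if they decline late.
4. Perfuse at three to four weeks and immunostain for the reporter.
5. Verify expression in ChAT-positive ambiguus neurons, with none in the dorsal motor nucleus of the vagus or in Cre-negative controls.

These amounts are provisional, since tolerance may vary with construct and lot, and the evidence for sensitivity comes from heart sections. Use the pilot to confirm that endings are visible in esophageal whole mounts, and improve antibody penetration and imaging before considering more vector.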